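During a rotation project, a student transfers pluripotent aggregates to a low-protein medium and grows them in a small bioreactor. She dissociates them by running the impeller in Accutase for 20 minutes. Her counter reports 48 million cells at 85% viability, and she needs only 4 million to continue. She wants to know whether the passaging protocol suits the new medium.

1. Most people would consult viability first. Why is that insufficient?

Lysed cells are never counted, so 85% can accompany losing over half the culture.

2. What should she measure next time?

She should gently digest a well-mixed pre-harvest sample, unstirred, for 20 minutes, scale its count to the remaining culture, and divide her harvest by that total.

3. Suppose 120 million were present and she again collected 48 million. What follows?

Recovery is 40%. Equal enzyme times implicate shear rather than overdigestion, a hypothesis she can check by stirring more slowly.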